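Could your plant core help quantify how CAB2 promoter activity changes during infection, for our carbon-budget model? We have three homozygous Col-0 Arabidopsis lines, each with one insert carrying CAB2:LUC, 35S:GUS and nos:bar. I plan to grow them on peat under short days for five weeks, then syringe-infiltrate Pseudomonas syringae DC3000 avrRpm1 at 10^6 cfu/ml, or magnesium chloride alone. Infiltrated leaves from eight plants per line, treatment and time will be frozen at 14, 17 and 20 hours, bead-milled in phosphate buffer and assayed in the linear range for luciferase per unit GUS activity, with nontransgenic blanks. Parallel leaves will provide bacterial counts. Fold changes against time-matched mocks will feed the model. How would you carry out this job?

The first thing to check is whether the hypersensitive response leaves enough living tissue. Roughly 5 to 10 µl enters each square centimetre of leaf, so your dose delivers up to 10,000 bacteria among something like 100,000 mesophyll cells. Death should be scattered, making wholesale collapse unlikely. The next question is whether that living tissue holds the denominator steady. LUC/GUS reports CAB2 only if infected and mock leaves contain the same GUS activity, and nothing in the plan tests that. The 35S promoter depends on host transcription factors, and a defence response alters transcription, translation and protein turnover, so even a normally stable enzyme could shift. If GUS halved, a real twofold repression would vanish. If it doubled, an unchanged promoter would look repressed. All three lines could share the error, and blanks would not reveal it. Labs differ on whether 35S output falls, holds or rises in infiltrated leaves, so it needs checking in yours.

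I would keep your design with two changes. First, mill equal areas of infiltrated leaf and give the model fold changes in luciferase per area. Second, compare GUS per area between infected and mock leaves for each line at 14, 17 and 20 hours, accepting LUC/GUS as supporting evidence only where GUS proves steady.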